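Staining a whole insect gland is meant to reveal whether its cavity holds lipid. I read that one species' gland wall can keep the dye out while its relatives stain well, so every specimen looks empty until the gland is punctured. What I take from this is that a missing response may only mean that reagent and target never met.

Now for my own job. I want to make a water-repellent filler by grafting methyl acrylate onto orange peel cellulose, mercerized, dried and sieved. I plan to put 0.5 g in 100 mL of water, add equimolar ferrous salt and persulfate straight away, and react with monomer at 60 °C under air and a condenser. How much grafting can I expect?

My reagents correspond to the dye, and the inner grafting sites to the lipid. The wall is probably the fiber itself, its pores closed by drying. So I should expect very little, and might wrongly write off peel as a filler. The size is particular to this cellulose: a few percent if used dry, and over 80% if reswollen.

I have no single wall to puncture, so water must do the opening. I will stir the fiber slowly in the 100 mL for 24 hours at room temperature and react it in the same water. Equimolar iron works well and nitrogen adds nothing under a condenser, so the soak is my only change.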